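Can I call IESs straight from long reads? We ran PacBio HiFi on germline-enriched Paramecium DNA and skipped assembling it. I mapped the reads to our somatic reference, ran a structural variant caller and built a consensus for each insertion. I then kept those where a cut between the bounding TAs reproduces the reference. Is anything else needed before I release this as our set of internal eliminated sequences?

Yes, revisit the insertions you dropped, along with uncalled clusters of clipped reads. However long the read, a mapper can merge two IESs separated by a base or two into one insertion. Your cut then removes retained DNA and fails. Take the two adjacent reference TAs with their spacer, find that stretch inside the local consensus, and delete on either side. Report a pair when both pieces are TA-bounded, reach roughly 26 bp and leave exactly the reference. The rule's accuracy is unmeasured, so check individual reads crossing the whole locus.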